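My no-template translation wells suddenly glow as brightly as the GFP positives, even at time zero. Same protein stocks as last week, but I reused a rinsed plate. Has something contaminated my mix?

Probably not. My best bet is GFP left in the reused plate. New GFP takes several minutes to be made and mature, so a full signal at time zero can't come from stray template being expressed. GFP is very stable and can survive rinsing and drying, and some detergent residues fluoresce too.

The next suspect is the reader, especially if your positives also start bright and stay flat. Too much gain can saturate every well, while automatic gain can scale up background until failed positives and blanks look alike. Compare the raw counts, gain and wavelengths with last week's file. Fluorescent material in the mix comes last, since the stocks were fine a week ago, though a shared tip could have carried GFP into a working tube.

You can separate these in about ten minutes. Put buffer in a few wells of the old plate that you didn't use today, ideally ones that previously held GFP. In a new black plate, put buffer, freshly assembled no-template mix and some finished GFP reaction. Read both at last week's fixed gain, with excitation around 485 nm and emission around 520 nm.

If buffer glows only in the old plate, throw that plate away. If buffer reads as high as GFP even in the new one, check for saturation and the wrong filters. If only the mix glows, read each component at its working concentration and replace the bright one, starting with fresh water and energy solution. If the blanks are low but today's positives are too, the reactions failed and the gain disguised it, so check the template and energy mix.

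Then repeat in a new, sealed plate, loading the negatives first and keeping a gap between them and the positives. I wouldn't rescue today's run by subtraction, because residue varies between wells. To save plates, use the untouched wells of a partly used one and mark off the rest.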